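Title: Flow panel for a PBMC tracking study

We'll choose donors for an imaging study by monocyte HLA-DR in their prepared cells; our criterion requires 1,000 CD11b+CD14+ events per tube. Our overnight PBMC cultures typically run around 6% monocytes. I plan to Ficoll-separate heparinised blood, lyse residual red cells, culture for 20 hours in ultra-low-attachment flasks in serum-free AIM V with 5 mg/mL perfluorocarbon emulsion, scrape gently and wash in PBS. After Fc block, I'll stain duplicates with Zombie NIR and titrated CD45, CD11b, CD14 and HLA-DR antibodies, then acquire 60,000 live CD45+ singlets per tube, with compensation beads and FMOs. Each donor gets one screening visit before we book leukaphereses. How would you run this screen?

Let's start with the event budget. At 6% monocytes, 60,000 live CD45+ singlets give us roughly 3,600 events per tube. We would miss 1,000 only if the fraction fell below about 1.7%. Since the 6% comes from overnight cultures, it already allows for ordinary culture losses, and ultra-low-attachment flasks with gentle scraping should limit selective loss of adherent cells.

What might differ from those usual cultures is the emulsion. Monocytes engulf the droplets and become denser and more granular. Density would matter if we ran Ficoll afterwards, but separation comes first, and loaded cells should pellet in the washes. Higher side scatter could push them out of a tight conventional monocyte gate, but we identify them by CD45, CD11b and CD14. But will loaded monocytes still reach the tube and display those markers? Twenty hours of engulfing droplets could make them stickier, even on low-attachment plastic, or draw CD14 off the surface. Nothing says that our 6% was measured with emulsion, so we cannot assume it allows for either effect.

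Such losses would multiply. If, for illustration, a third of the monocytes were recovered and a third of those stayed in the CD14 gate, we would collect only about 400 events. Lymphocytes would fill the 60,000 quota, and viability could look normal. We don't know the true loss, but with one visit each, we risk rejecting good donors because of the preparation.

I would first split cells from three volunteers into cultures with and without emulsion, harvest them identically, and compare monocyte percentages and absolute yields. Then I would size the screen a little below the worst recovery. Allowing provisionally for a frequency as low as 0.3% means acquiring about 330,000 live CD45+ singlets, so I would stain about a million cells per tube and stop only once the monocyte gate comfortably exceeds 1,000.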